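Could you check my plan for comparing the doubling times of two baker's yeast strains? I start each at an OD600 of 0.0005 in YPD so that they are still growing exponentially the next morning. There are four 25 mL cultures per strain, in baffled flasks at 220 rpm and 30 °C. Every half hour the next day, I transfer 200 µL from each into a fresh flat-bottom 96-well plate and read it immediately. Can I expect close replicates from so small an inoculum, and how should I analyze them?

Yes, you can keep that inoculum. A start this thin causes trouble when yeast grow in unshaken wells. There they settle and divide into separate microcolonies, so the reading depends on where the colonies lie relative to the beam. Your cells grow in shaken flasks and enter the plate only to be read as a fresh suspension, so that problem does not arise.

Ordinary counting statistics apply. Each flask receives on the order of 100,000 founders or more, and the relative sampling error, 1/√N, is well below 1%. Pipetting will probably contribute more.

1. Inoculate from well-mixed log-phase precultures, using an intermediate dilution to avoid tiny transfers.
2. Continue to read each sample promptly, and subtract a YPD blank of the same volume.
3. Plot the natural logarithm of corrected OD against time. Select the straight stretch that is above background and within the reader's linear range.
4. Fit a slope for each flask, and calculate doubling time as ln(2)/slope.
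5. Report the difference between strains with a confidence interval, treating each flask as one replicate.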